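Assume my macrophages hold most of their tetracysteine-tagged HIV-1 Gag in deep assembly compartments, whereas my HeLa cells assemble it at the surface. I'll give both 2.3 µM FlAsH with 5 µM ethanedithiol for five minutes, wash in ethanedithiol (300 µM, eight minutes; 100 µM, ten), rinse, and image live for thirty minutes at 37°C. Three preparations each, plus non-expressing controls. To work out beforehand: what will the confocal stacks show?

FlAsH crosses membranes, so it should reach tagged Gag at deep sites as well as at the surface. The ethanedithiol washes remove much of the weakly bound dye while leaving the tetracysteine complex largely intact. Concentrated, assembling Gag will appear as puncta, and unassembled Gag as a faint cytoplasmic haze.

Could an arsenical poison the cells or hinder Gag enough to change the picture? It would have to relocate or disperse most of the Gag in under an hour. Exposure is only five minutes at low micromolar concentration, with ethanedithiol limiting attack on cellular thiols, and the bound dye is under 1 kDa against Gag's roughly 55 kDa. More importantly, most of the clustered Gag will have reached its location before labelling. Even some slowing of budding would leave it there, so the dye should not alter this comparison.

The non-expressing controls should show dim, diffuse fluorescence and perhaps a few spots, setting the background for each cell type. Brightness will vary between cells and preparations with expression level.

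Above that background, the macrophage stacks will show bright clusters in interior optical sections, mostly persisting over the thirty minutes, with a smaller share of surface puncta. The HeLa stacks will show mainly plasma membrane puncta, scattered across the top and bottom sections and forming a dotted rim in the middle ones, with little concentrated Gag inside.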